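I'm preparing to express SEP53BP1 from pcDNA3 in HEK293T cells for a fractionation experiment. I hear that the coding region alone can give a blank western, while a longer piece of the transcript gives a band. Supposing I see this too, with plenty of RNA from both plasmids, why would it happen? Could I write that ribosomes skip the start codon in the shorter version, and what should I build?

Expect that pattern, but don't present skipping as its cause. With only its Kozak context, this ORF is well transcribed in HEK293T cells and gives no detectable product. Roughly 400 nucleotides of native leader bring the protein up, even though they introduce an upstream ORF and a competing AUG.

The gain depends on the native sequence and does not need upstream translation. Beyond that, the mechanism is open. The leader might help ribosomes recognize the start codon, or it might make more of the mRNA available for translation. The AUG-free native leader does reduce the product of a downstream AUG, which seems to fit your idea. However, an unrelated leader appears to do the same without improving yield, so less skipping is not necessarily enough.

You can choose the construct without resolving this.

1. Clone the complete V3 leader with the ORF, converting both upstream AUGs to GCG. This yields more than the intact leader or shortened versions.

2. Make the bare construct with exactly the same 3′ end. An extension that tags the overlapping frame can itself lift the bare clone to a faint signal, so mismatched ends would muddy your interpretation.

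3. Transfect both beside empty vector, and measure protein and mRNA from each culture.

4. Verify the band with a mutant lacking the microprotein's start codon.

5. Keep these comparisons in plasmid-transfected cells. The leader's advantage narrows with transfected capped, polyadenylated mRNA and reverses in HEK293T extracts.

If your blots follow the expected pattern, write that the native leader increases SEP53BP1 protein yield from a plasmid in HEK293T cells. Then do the fractionation with the full-length, double-GCG construct.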